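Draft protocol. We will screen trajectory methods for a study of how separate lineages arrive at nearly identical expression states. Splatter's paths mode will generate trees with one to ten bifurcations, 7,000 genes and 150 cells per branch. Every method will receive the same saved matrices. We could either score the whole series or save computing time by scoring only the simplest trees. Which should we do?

Comments. Luck in the random draws might seem to favour one method, but all will see identical matrices.

The design resembles those in which a generator adds an unwanted difficulty along with the intended one. Larger Splatter trees increasingly place non-adjacent segments close together, so sensitivity to overlap gets mistaken for an inability to handle branching.

That misleads only when overlap is foreign to the question. You are studying lineages that converge, so keeping similar cells on their proper branches is the ability you need. Dropping the larger trees would discard relevant cases.

1. Score the whole series, retaining overlapping trees.
2. Assess branch assignment by normalized mutual information, and ordering along the longest true trajectory.
3. Report results by level, and shortlist the best performers for your convergence study.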